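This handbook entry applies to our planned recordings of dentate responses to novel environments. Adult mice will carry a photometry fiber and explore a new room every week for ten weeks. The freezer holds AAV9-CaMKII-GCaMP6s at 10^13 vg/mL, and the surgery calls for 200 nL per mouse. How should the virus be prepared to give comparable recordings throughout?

Most people would inject undiluted stock for brightness, but that causes generalized seizures and some deaths. Seizures cluster at weeks 6–8 without optical implants, and can start at weeks 2–4 with fibers.

1. Dilute 1:50 or substitute GCaMP6f, because either nearly eliminates seizures in mice without optical implants.
2. Check signal quality and record 24–48 hours of video, EEG and EMG weekly during weeks 2–10, since brief sessions can miss seizures.
3. Reconsider if the first implanted mice seize or give unusable signals. Otherwise, keep that preparation for the whole cohort.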